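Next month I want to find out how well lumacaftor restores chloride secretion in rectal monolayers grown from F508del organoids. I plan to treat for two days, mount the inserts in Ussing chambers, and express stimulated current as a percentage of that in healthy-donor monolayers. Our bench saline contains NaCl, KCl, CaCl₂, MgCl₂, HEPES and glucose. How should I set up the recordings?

Reading that recipe again, I see no phosphate. In Fischer rat thyroid and primary human airway epithelia, lumacaftor-rescued F508del-CFTR gives roughly 2.5- to 4-fold less stimulated current without it. Wild-type current doesn't detectably change there, so I can't count on my healthy donors to cancel the loss. Mine is a different tissue, which makes this a risk to test before the main series.

I'll need two Krebs-Ringer solutions, one with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ and one without, matched for potassium, chloride and pH. Both will have sodium on the apical side, as the effect probably involves sodium-coupled phosphate uptake. I'll mount corrected sister inserts side by side, stimulate them identically, and compare how much current CFTRinh-172 removes.

If there is more with phosphate, my readout depends on it, and I'll use that solution for mutant and healthy monolayers alike. Either way, I'll name the buffer beside each percentage. The first mature inserts will go to this comparison.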